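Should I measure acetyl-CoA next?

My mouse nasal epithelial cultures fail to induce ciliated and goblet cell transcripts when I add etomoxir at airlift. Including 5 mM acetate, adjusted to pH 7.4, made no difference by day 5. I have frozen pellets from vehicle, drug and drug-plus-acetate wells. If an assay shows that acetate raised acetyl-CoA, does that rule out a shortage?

No. That much acetate can itself block differentiation, perhaps by restraining fatty acid oxidation, hiding a rescue despite successful delivery. Before assaying pellets, test acetate alone on your markers. If they fall, titrate down and retry at a harmless dose, if one exists.

Also inhibit SLC25A1 or ATP citrate lyase without etomoxir to see whether limiting cytosolic acetyl-CoA copies the defect. This can reduce ciliation, but findings are mixed across labs, so check both effects yourself. Trust a negative only after confirming reduced histone acetylation and trying knockdown or BMS-303141.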